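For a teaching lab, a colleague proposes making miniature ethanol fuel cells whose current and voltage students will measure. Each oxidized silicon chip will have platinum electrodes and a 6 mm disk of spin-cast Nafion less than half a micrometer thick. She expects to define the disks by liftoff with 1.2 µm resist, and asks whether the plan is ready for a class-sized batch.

Submicron Nafion films lift off better with resist far taller than themselves, roughly 15–20 µm, although the case for this comes from bench experience alone. Choosing 1.2 µm because it exceeds the dry film passes up that benefit, so resist height is the one thing I would change.

She should open the disks in 15–20 µm of AZ 4620. A workable first coating is Nafion diluted to 0.83% with 2-propanol, spun for 3–10 seconds at 750–1000 rpm and cured for 20 minutes at 120 °C. On the first chip, she should confirm that coating leaves the resist intact and that stripping leaves a whole, attached disk of the required thickness with clean surroundings. Her evaporated electrodes can still be made with thin resist.

Disks this large leave resolution to spare. Only if thick resist needs substantial development should she first compare about 2, 7 and 15–20 µm, counting damaged or missing disks and accepting a thinner layer that does as well. Otherwise, she should make the batch with thick resist.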